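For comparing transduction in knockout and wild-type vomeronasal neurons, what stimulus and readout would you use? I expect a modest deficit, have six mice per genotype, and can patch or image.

I'd use calcium imaging in acute slices with a dilution series of pooled urine. Imaging samples hundreds of neurons per mouse, whereas patching yields a few responders whose urine-evoked currents are often only a few picoamps.

Freeze one mixed-sex urine pool in aliquots and apply it at 1:10,000, 1:1,000, 1:300 and 1:100, since a strong stimulus alone can hide reduced sensitivity. Give 10 to 20 second pulses, two or three minutes apart, repeating each. Include buffer trials and finish with 50 mM potassium to identify viable neurons. Use GCaMP if it's already in the line, or otherwise load Cal-520 AM or fura-2 AM, piloting on spare mice.

Make the primary readout the fraction of potassium-responsive cells that respond reproducibly across concentrations, with amplitude secondary. Comparing only responders misses cells that fell below threshold. Run age- and sex-matched pairs on the same day, blind, and treat the mouse as the replicate. Six per group gives good power only for differences of about 1.8 between-mouse standard deviations, so report a confidence interval.

Calcium also depends on spiking, so patch some cells with small current steps to check excitability before attributing a deficit to transduction. If dye loading is poor, use loose-patch firing. If the gene is confined to apical V1R neurons, sulfated steroids at 0.1 to 10 µM are a more targeted stimulus. For follow-up currents in those cells, pilot 10 nM estradiol 3,17-disulfate (E1050), which can evoke hundreds of picoamps, though responders are scarce and vary enough to hide a modest deficit.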